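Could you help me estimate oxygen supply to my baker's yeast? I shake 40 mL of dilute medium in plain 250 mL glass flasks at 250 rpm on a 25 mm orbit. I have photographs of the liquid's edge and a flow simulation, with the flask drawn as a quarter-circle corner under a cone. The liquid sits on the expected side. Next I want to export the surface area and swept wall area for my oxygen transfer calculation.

Redraw the wall before exporting either area. Your quarter circle meets the cone at a kink. Although the offset is below a millimetre, it can lower the simulated crest and tail by up to about 15 mm, distorting your areas.

With maximum inner radius R, corner radius r and cone angle α from vertical, extend the arc through 90° + α. Start the cone at height r(1 + sin α) and radius R − r(1 − cos α).

Rerun, and export once the crest is within about 3 mm of your photographs and the tail has no false shoulder at junction height. Adjusting wetting will help little.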